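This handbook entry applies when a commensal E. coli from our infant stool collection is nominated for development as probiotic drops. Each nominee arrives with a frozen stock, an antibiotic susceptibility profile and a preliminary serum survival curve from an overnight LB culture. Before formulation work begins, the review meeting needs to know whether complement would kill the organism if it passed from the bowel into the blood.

Serum survival depends on how the bacteria were previously grown, and an isolate killed after LB can multiply after minimal medium. The preliminary curve therefore cannot clear a nominee.

1. Grow nominees and controls in both LB and M9 containing 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. This pairing exposes resistance that LB conceals.
2. Inoculate 1:100 from washed starters and harvest at matched growth phase, so that carryover and culture age do not confuse the comparison.
3. Wash twice and promptly mix cells at about 10⁶ CFU/mL with nine volumes of serum, because recovery in broth could undo their adaptation. Include heat-inactivated serum to identify complement's contribution.
4. Calculate CFU(t)/CFU(0) at one and three hours on separate days. Judge by the highest survival, because averaging media can hide replication.
5. Where feasible, and especially when media disagree, assay uncultured fecal bacteria from germ-free mice colonized with the nominee for five days. Gut-derived cells appear closer to M9 cultures, but evidence is limited and each isolate deserves checking.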